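A virologist using a fluorescent reporter virus would naturally assume that dark cells are uninfected. But when the virus fuses and kills cells, they lose their fluorescence, and some stay attached. The most advanced infections are then scored as none at all, unless a nuclear stain is used to find the fused clusters.

An immunologist might similarly trust receptor-binding probes to find every T cell that recognises a self antigen after vaccination. In tumours, these probes can find fewer cells than a test of cytokine production does, probably because impaired cells hold the probe poorly.

Each count depends on a signal that the most affected cells are poorly able to give. Use this idea in the exercise below.

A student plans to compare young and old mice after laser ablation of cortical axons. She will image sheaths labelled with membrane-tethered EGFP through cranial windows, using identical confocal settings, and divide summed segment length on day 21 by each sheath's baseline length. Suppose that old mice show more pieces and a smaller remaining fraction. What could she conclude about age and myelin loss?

To solve this, notice that degenerating material must supply the evidence of its own presence, so its worst stretches may go unrecorded. EGFP corresponds to the viral reporter or the probe, and faint membrane to the uncounted cells. Old sheaths might break up faster, or might simply become dimmer. Dividing by baseline cannot separate these explanations, because the dimming comes afterward. She can conclude only that less length is detectable.

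The particular fact she needs is that sheaths without axons can persist as bright pieces with thin connections, which two-photon imaging shows and confocal can miss. Subtracting confocal gaps probably overstates loss, by an unmeasured amount. Unlike the virologist, she can keep her label and change how she detects it. She should image both ages by two-photon at 920 nm throughout, setting power and averaging so that connections in degenerating pilot sheaths stand above background. She should then count connected pieces as one sheath, deducting only retracted ends and signal-free gaps over about 1.5 µm.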